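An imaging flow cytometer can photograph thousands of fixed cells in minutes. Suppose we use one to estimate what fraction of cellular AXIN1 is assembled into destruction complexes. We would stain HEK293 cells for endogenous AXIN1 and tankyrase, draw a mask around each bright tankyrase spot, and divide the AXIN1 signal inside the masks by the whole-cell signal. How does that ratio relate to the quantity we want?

Begin with what produces a spot. Fluorescence rises wherever antigen is concentrated, regardless of what concentrates it. If S is the background-corrected AXIN1 signal within the masks and T is the cell total, then f = S/T measures clustering from every cause.

In HEK293, one cause is the resident adenoviral protein E1B-55k, which collects endogenous AXIN1, APC, DVL2 and tankyrase into large perinuclear bodies. These pass the two-marker test and contribute to S. Photographing more cells therefore makes f more precise without making it a measure of native assembly. The necessary steps follow from this.

1. The two WNT channels cannot reveal the cause, so add a third for E1B-55k, using antibody 2A6. Results vary among labs, with some finding largely diffuse staining, so determine how many of your own cells have spots and how many spots carry E1B-55k.
2. Sharing a spot does not imply dependence, so remove the protein. Transfect 40 nM E1B-55k or control siRNA, replace the medium at 24 hours, and harvest at 72 hours. Immunoblot part of each sample to confirm depletion.
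3. Apply identical mask settings to both samples and calculate Δf = f(control) − f(knockdown). Depletion disperses the bodies without substantially lowering AXIN1, so S should fall while T changes little. Expect to lose about three quarters of the spherical bodies.
4. Rods containing some tankyrase can remain, so the remaining f is not automatically native. Nor is Δf necessarily all artifact, because E1B-55k may enlarge a native centrosomal assembly. Gating out every perinuclear spot could likewise discard real complexes.
5. Since neither subtraction nor position isolates the native fraction, repeat the measurement in an unrelated line without E1B-55k.

With the expected result, E1B-55k-positive spots that decline on knockdown, report Δf as E1B-55k-dependent clustering and base your conclusions about native assembly on the unrelated line.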